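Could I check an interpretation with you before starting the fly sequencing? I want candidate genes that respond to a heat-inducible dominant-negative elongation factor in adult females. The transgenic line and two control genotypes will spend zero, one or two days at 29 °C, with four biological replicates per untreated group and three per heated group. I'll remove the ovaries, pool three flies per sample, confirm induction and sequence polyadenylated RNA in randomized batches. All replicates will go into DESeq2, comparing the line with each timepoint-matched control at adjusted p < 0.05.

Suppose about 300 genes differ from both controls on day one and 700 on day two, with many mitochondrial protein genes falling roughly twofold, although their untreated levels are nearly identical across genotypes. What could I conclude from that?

Let's draw the comparisons first. We have four replicates in some groups and three in others, so could unequal power shape the lists? It would matter if our day-one and day-two tests differed in size, but every heated comparison is three against three. The extra replicate only sharpens our baseline, and DESeq2 handles unequal groups. We may miss weak responses, but the imbalance won't manufacture twofold falls.

Next, 29 °C changes metabolism by itself. Our controls spend the same time there, though, so shared heat effects drop out. A background peculiarity would have to stay hidden at baseline, emerge with heat and separate our line from both controls. That is possible for a few genes, but unlikely to explain a coordinated shift that follows confirmed induction.

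So we can conclude that inducing the dominant-negative factor is accompanied by a transcriptional response that appears to broaden by day two, including lower relative abundance of many mitochondrial protein transcripts in the ovary-free flies. These are sound candidates, and we can go ahead with sequencing. The day-one genes are our best leads for early responses, although either list can include indirect effects, and reduced mitochondrial protein or respiration would need its own measurement.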